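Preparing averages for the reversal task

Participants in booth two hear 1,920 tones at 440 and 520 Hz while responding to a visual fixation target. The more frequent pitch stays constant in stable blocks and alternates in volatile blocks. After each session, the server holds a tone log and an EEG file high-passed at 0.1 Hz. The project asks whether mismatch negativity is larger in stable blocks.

1. Accept pitch changes preceded by at least two identical tones as deviants. Demanding five loses about half, which can hide the small block difference in drifting EEG even when the mismatch is unmistakable.
2. Take standards from position three of each run to keep counts comparable.
3. Count surviving trials per tone and block type. Treat 50–60 as marginal, because the interaction has twice the overall mismatch's error.
4. Prespecify two tones as primary, then compare effect sizes and intervals using five, because the evidence favouring two is narrow.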